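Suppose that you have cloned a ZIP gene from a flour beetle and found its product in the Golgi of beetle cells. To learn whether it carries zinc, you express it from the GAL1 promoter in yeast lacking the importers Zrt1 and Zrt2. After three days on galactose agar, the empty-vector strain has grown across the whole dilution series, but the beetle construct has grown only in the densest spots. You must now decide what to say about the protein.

It seems natural that zinc-starved yeast would welcome more cytosolic zinc, leaving a drained Golgi or a toxic protein to explain the plate. Yet zinc released from the secretory pathway can apparently be enough to slow these cells. The most informative step is to take zinc away.

1. Prepare plain galactose plates and plates containing 20 µM TPEN. This chelator enters cells, whereas EDTA mainly restricts zinc outside them.
2. Adjust both strains to equal density, spot matching dilutions, and incubate the plates together. Repeat with less TPEN if the vector strain grows badly.
3. Compare the beetle strain with itself across the two plates. It must actually improve, because harm to the control would also shrink the difference between strains. Improvement points to cytosolic excess, as chelation should not ease the cost of making a protein.
4. If plates allow, test 3 mM ZnCl₂, since lower doses may show nothing. Worsening supports the TPEN result, but alone it may just mean that a sick strain tolerates stress poorly. It need not imply that the protein reached the cell surface. Rescue by zinc would suggest organelle depletion instead.
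5. Measure a ZRT1 promoter-luciferase reporter in induced cultures. More cytosolic zinc should lower the signal relative to the vector.
6. Assay alkaline phosphatase by following p-nitrophenyl phosphate hydrolysis at 405 nm with equal amounts of lysate protein. A fall suggests less secretory zinc, but does not show that this shortage limits growth.

Describe TPEN rescue alone as "consistent with zinc transport into the cytosol," and leave the question open if neither treatment has an effect. This reasoning rests on one transporter and indirect readouts. TPEN also binds other metals, and growth does not locate the protein in yeast. Zinc add-back and a transport-dead mutant help you check your own case.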